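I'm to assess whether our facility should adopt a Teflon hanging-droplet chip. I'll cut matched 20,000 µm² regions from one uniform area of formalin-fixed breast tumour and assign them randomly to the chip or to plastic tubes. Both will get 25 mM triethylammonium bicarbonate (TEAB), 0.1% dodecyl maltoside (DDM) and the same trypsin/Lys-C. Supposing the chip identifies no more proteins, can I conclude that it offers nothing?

Tumour heterogeneity shouldn't bias this, since the regions are matched and randomised.

What bothers me is giving two formats a recipe developed for one. An additive's net value depends on how much trouble it prevents, so identical treatment can help one side and handicap the other.

In tubes, DDM limits losses to the walls. On the chip those losses are probably small already, leaving mainly whatever harm it does. My comparison could understate the chip's performance, and I might reject it for a fault in the buffer.

Hanging droplets can indeed give their best protein counts with no DDM, and progressively worse ones as it goes in. There is no settled explanation, and the evidence from other groups points both ways, so I need to see for myself.

I'll add a third arm on the chip, with 13 µL of 25 mM TEAB alone, and keep DDM in the tubes. Each arm gets at least five regions and its own search, and I'll compare identifications, coefficients of variation and missed cleavages. I'll judge the chip only after seeing it run without detergent.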